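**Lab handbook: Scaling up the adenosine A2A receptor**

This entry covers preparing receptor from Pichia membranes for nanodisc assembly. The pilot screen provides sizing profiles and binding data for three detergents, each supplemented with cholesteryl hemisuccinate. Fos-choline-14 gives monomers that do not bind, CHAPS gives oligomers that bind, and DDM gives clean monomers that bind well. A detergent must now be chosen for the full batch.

1. Choose DDM. Supplementing Fos-choline-14 with a little CHAPS is useful when no single detergent delivers active monomers. Here DDM already does, so a blend would add needless optimization.
2. Extract under the pilot conditions, keeping the sterol and the detergent-to-protein ratio, because those conditions preserved binding.
3. Run affinity and sizing columns in DDM as usual. Stay above its critical micelle concentration, since it alone supplies the micelles.
4. Recheck particle size and saturation binding in the monomer pool, because quality can change with scale.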